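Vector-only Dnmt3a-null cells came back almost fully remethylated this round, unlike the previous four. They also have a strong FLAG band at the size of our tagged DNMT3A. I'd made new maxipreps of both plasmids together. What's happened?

Most likely your empty-vector maxiprep contains the DNMT3A plasmid, through a swap or cross-contamination. The FLAG band plus remethylation says those cells received active, tagged enzyme. If your DNMT3A arm failed to rescue, suspect a swap. If both rescued, suspect mixing or the same plasmid grown twice.

Digest both preps alongside the old stocks, and PCR across the vector and insert junction to catch contamination a digest would miss. If the preps are right, run that PCR on the cells' DNA. A positive puts the mix-up at virus production, transduction or sorting.

Remake the vector from a single colony of verified stock, prep it separately and get whole-plasmid sequencing. Discard the suspect virus and repeat with fresh cells, since the methylation will persist. Your previous four rounds still stand.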